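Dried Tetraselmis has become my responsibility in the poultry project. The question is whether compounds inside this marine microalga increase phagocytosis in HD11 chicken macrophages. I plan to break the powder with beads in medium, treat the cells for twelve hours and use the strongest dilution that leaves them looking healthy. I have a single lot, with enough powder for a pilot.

My ceiling could depend on how I prepare the powder. In IPEC-J2 pig intestinal cells exposed for up to eight hours, washing Chlorella or Spirulina before breakage raises the tolerated dose about tenfold to a thousandfold, while Haematococcus barely benefits. That isn't established for my alga, cells or timing, but if it carries over, I could dilute away a real effect on phagocytosis.

I'll split a 10% w/v suspension in isotonic medium, wash half twice by slow centrifugation, save the washes and restore the volume. Both halves then get identical bead homogenisation and clarification. One plate will hold the extracts, washes and plain medium, with tenfold doses from 1% to 0.0001% starting powder. At twelve hours I'll score rounding and detachment against the control, then refine the limits.

Equal limits mean no washing. If washed extract does better, I'll measure protein in both, subtracting the medium blank, because an advantage that vanishes at equal protein counts as lost material. If it survives and I need higher doses, I'll wash, confirm activity in the phagocytosis assay, record both limits and work at half the washed limit with cells I've checked are healthy.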